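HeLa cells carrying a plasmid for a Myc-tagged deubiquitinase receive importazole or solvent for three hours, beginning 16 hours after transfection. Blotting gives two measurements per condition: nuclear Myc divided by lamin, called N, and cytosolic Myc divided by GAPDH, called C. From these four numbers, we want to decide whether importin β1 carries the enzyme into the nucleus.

Each band reflects total protein multiplied by that compartment's share. Importazole can shrink the total by a factor a, weakening even the cytosolic band. If the shares change by factors n and c, then N_drug/N_solvent = an and C_drug/C_solvent = ac. Dividing gives R = n/c, which removes abundance.

Estimate a from a non-nuclear Myc protein with the same promoter. Infer dependence only when R is reproducibly below one and this control lacks comparable nuclear loss. Because the decline varies among labs and proteins, verify it in whole lysates for both constructs.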